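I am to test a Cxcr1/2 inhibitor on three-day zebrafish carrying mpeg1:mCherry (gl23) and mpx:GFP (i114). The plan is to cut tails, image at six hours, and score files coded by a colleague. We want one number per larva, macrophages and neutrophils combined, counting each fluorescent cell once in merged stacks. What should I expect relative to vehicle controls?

My expectations could sway the scoring, but the coded files take care of that.

I do pause over letting reporters name cells, because a label shared between lineages credits one with the other's members. This red line marks some neutrophils as well as macrophages. If I were reporting red cells as macrophages, I would overcount them, and losing neutrophils would look like losing macrophages. I would then have to reassign evenly double-coloured cells to the neutrophils.

For that mistake to matter, though, my answer must depend on the division between the two types. I only need their sum. A red and green neutrophil contributes one cell whichever name I give it.

I expect a lower total, since the inhibitor reduces neutrophil recruitment. I will count the merged stacks as planned, keep the wound region consistent, and report combined recruitment.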